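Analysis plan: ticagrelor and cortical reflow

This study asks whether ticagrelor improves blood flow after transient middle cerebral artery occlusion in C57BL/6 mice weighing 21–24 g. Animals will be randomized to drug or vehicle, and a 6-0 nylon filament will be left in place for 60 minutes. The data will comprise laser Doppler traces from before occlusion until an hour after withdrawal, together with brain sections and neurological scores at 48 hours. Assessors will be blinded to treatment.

**Model.** Efficacy will be assessed with collagen-coated filaments, which are intended to add persistent thrombosis. Uncoated nylon can leave only about a fifth of baseline flow to be regained, so a null result would say little about ticagrelor. Coating should leave nearer two-thirds.

**Preparation.** After heat-blunting, marking and disinfection, tips will undergo repeated dipping in 1 mg/ml fibrillar collagen and air-drying. Dry batch mass gain divided by filament count should be about 5 µg. The procedure will then be fixed, and no heparin will be used.

**Validation.** Because the model is preliminary and unproven with conventional antiplatelet drugs, a vehicle-only pilot will compare coated and uncoated tips of matching diameter. We will proceed only if coating produces a sustained deficit, using the pilot variance to set group sizes.

**Analysis.** Flow will be calculated as 100 × signal / preocclusion baseline. We will report the group difference in mean postwithdrawal flow with its 95% confidence interval, checked against swelling-corrected infarct volumes and neurological scores. Perforation or failure to fall below 20% warrants exclusion, whereas low reflow alone does not.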